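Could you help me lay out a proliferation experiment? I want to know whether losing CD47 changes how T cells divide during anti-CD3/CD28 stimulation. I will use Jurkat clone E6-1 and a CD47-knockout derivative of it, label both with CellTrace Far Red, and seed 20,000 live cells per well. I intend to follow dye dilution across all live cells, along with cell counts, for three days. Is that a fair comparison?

Yes, it is. Equal total counts become misleading when the T cells come from CD47-deficient mouse spleen by pan-T negative selection. Those preparations carry more immature NK cells than wild-type ones do, so they need lineage staining, adjusted seeding and a T-cell gate. Your cells are a cloned line and its derivative. No splenic NK cells are present, and 20,000 live cells means 20,000 T cells on both sides.

I would run it this way.

1. Grow both lines in the same medium and take them in log phase, at similar density and viability.
2. Confirm CD47 loss by surface staining, and check that CD3 and CD28 levels are comparable, as you would for any derivative used in a stimulation assay.
3. Label both lines at the same cell and dye concentrations. Wash them, and measure a sample of each to establish its starting fluorescence.
4. Count viable cells after labeling and seed 20,000 per well. Prepare triplicate stimulated and unstimulated wells for each line and time point.
5. Harvest at 24, 48 and 72 hours. Add a viability dye and counting beads, and acquire everything with the same instrument settings.
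6. Gate on live singlets. Calculate fold expansion as live cells recovered divided by live cells seeded, and follow the fall in median dye fluorescence from each line's own starting value.
7. Compare each stimulated culture with its unstimulated partner, because Jurkat cells divide without stimulation and activation can slow their growth. Repeat the experiment on separate days, then compare that stimulation effect between the lines.

Go ahead with equal live counts and the whole-population readout that you proposed.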